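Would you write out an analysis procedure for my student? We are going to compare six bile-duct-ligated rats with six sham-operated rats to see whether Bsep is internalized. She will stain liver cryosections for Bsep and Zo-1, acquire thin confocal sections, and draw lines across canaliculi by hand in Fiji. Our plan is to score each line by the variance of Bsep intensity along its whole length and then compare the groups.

Most people would start with whole-profile variance, and here they would be right. It loses out when profiles are selected automatically and ranked on their Zo-1 traces. In that case, Bsep at the junction peaks divided by nearby cytoplasmic Bsep separates ligated from control liver more sharply. Your student will draw her lines by hand, and on such profiles variance does best.

1. Stain ligated and sham sections together. Keep laser power, gain, pinhole and pixel size constant, and avoid saturation, because variance depends on brightness as well as distribution. Pixels of 0.1 µm are suitable.

2. Collect the same number of fields from each rat by a fixed sampling rule, and code the files so that she cannot see the group names.

3. Display only Zo-1 while choosing sites. Pick straight, unbranched canaliculi with two clear junction lines, so that the Bsep pattern does not influence the choice.

4. Draw each line perpendicular to the canaliculus and centered between the junctions. A length of 8 µm and a width of 0.3 µm will work. Keep these dimensions fixed, draw a similar number of lines per field, and save their positions.

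5. Export the Bsep intensities along each line, and apply identical processing to every profile.

6. Calculate the variance of each profile. Subtract its mean intensity from every value, square the differences, add them, and divide by the number of points minus one. Bsep concentrated at the canaliculus gives a peaked trace with high variance, whereas internalization flattens the trace and lowers it.

7. Average the variances within each rat and plot all twelve animals, checking that the shams agree reasonably with one another.

8. Compare the groups using rats as the replicates, and give the difference with its confidence interval.

Have her go ahead with whole-profile variance as the primary score.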